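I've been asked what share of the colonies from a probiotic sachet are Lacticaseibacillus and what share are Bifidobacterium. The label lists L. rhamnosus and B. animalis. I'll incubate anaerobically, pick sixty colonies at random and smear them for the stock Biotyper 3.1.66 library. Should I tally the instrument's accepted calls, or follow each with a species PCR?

One of these organisms has near neighbours in the database. In such a cluster the top hit can be the wrong member, probably because the profiles differ too little to survive a rough preparation or an unfamiliar strain. Here I may well see L. zeae at 1.7–2.0, which most likely means L. rhamnosus, however well stocked that species' entries are. For a species report, I'd test those colonies for L. rhamnosus first.

To spoil this count, though, the swap would have to move a colony between my two columns. L. zeae, L. casei and L. rhamnosus are all Lacticaseibacillus, so the totals are identical whichever name appears. Sixty PCRs would give me the same ratio.

I'll tally the calls by genus, counting any L. zeae under Lacticaseibacillus, and report the two shares.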